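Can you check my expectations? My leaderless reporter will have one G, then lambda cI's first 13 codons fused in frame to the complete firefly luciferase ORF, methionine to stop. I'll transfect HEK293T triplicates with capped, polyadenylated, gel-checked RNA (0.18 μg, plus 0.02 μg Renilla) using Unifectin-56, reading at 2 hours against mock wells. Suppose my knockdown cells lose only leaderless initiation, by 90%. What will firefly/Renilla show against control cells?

At face value, firefly/Renilla should fall to about 10% of control. However, you've kept luciferase's own AUG. An AUG just one nucleotide from the cap is recognised poorly by scanning ribosomes, so many will continue to that in-frame start, roughly 40 nucleotides in, and make active luciferase by ordinary initiation, which your knockdown spares. If that route supplied, say, 80% of the signal, the ratio would only fall to 82% of control.

Delete or mutate luciferase's start codon, and include a version lacking the 5′ AUG to measure the remaining background. As designed, expect a much smaller drop than 90%, possibly hardly any.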